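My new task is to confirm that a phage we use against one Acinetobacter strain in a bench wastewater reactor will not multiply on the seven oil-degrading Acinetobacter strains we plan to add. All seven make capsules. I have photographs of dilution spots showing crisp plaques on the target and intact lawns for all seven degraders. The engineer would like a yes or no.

An intact lawn shows only that a phage caused no visible lysis on agar. In A. baumannii, such strains sometimes support replication in broth, even with normal growth curves. Whether our environmental relatives do the same is uncertain, but the reactor is liquid, so I should check directly.

I will dilute each degrader 1:100 into 6 ml broth with about 10^4 PFU/ml, in triplicate, and shake at its usual growth temperature for three days with daily 1:100 transfers. Filtered samples, taken before transfers and at the end, will go onto lawns of the target strain, where I know progeny can be counted. My controls will be phage with the target, phage without cells, and each degrader without phage.

Unreplicated input ends near 1 PFU/ml, which a 5 µl spot should miss. Persistent counts well above carryover, with clean controls, identify a host. I will repeat late or isolated positives from the original stock. If the phage persists only with the target, I will tell the engineer that no infection of the degraders was detected.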